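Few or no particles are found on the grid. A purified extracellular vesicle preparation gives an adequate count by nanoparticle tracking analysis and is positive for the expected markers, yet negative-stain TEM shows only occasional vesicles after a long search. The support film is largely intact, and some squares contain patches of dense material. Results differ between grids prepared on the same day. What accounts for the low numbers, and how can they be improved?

Poor, uneven adsorption is the likeliest cause, given the variation between grids.

1. Glow discharge grids together and use them within 20 minutes. A beading drop indicates poor wetting. Adsorb for 10 minutes in a humid chamber and wash briefly.
2. The sample may be too dilute, since tracking analysis needs far fewer particles. Aim for 10¹⁰ to 10¹¹ per mL, using 100 kDa ultrafiltration if necessary.
3. The dense patches may hide vesicles, so inspect their edges. Clustered outlines call for gentler resuspension and avoiding pelleting. Crystals suggest phosphate precipitating uranyl stain, so fix and rinse with water first.

Run a known good preparation alongside. If only that works, the count may include protein aggregates or lipoproteins, which positive markers do not exclude. Repurify by size exclusion or density gradient.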